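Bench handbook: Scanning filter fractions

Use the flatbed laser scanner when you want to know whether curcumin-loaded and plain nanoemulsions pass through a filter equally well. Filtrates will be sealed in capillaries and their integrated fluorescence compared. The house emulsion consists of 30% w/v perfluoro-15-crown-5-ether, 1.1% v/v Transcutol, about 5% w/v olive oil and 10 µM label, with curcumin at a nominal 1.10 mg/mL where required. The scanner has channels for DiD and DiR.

1. Start with DiR. It gives similar brightness with or without curcumin in the house emulsion, whereas DiD can be weaker with the drug, mimicking loss on the filter. Well-separated spectral peaks do not rule this out. The difference between the dyes is still provisional, which is why you verify it before filtering.

2. Prepare at least two batches each of loaded and plain emulsion on the same day, using one dye stock and the final recipe. Store them identically, so that the drug is the only intended difference.

3. Scan unfiltered samples together at full strength and at 1:2, 1:4, 1:8 and 1:16 in water. Calculate loaded signal divided by plain signal. Equal amounts are present, so this ratio measures relative brightness.

4. If the work involves warming, test that separately against 4 °C aliquots. Either dye loses fluorescence over 72 hours at 37 °C.

5. If the ratios depart from 1 by more than batch variation and you cannot change dye, first try giving each formulation its own standard curve. If they match, compare the filtrates directly.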